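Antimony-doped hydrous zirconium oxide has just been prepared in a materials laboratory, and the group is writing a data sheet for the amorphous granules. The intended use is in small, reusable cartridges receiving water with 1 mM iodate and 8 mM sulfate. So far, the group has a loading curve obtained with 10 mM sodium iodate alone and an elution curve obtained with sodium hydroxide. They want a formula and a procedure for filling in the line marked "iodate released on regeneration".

Load a fresh cartridge with 1 mM iodate and 8 mM sulfate at the intended pH, because the quantity on that line belongs to the sorbent and feed together.

To see why, follow the iodate. Most exchanges onto protonated surface hydroxyl groups and leaves when alkali removes their charge. Some can bind more stubbornly. If total uptake is q and the stubborn portion is s, recovery is R = 1 − s/q.

In concentrated iodate alone, q is around 1 mmol/g and s is roughly 0.1 to 0.2 mmol/g. In the intended water, q may itself be only that large. Holding s constant would then drive R towards zero, while holding s/q constant would simply repeat the existing figure. In reality, s usually almost disappears with such water, and R approaches one. Being hard to empty does not mean that a site fills first. Sulfate plausibly takes those sites too, although its role has not been separated from that of dilution. Loading at both iodate levels, with and without sulfate, and stripping identically would distinguish them.

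The measurement follows from conservation of mass.

1. Collect effluent until its iodate concentration C stabilises at the feed value C₀.
2. Sum what entered minus what left: q = Σ(C₀ − C)ΔV/m, for fraction volumes ΔV and sorbent mass m. Retain negative contributions from any overshoot.
3. Rinse briefly and collect a 0.1 M NaOH strip until release is negligible. For a released amount n, R = n/(mq).
4. Measure iodide in the effluent and strip as well. Antimony(III) reduces a little iodate, which could be mistaken for retention, especially at low uptake. Verify any remaining gap by iodine analysis of the granules.
5. Rinse, recondition with 0.1 M HCl until inlet and outlet pH match, and repeat for several cycles.

Print the feed composition beside the result, with the potentially lower first-cycle recovery shown separately.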